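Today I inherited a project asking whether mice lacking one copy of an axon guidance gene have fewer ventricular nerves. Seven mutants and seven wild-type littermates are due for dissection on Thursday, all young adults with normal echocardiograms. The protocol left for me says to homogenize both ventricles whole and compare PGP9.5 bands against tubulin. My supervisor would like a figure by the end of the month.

Would that protocol detect a real deficit? PGP9.5 is UCHL1, and myocytes make it too. They cause its rise after infarction, but they also dominate the baseline, so having healthy animals does not rescue me. Suppose nerves supply a quarter and the mutants lack 40% of them. With muscle unchanged, I would see 0.25 × 0.6 + 0.75 = 0.90 of control, easily lost in blot noise. Tubulin cannot help. That quarter is a thinly supported estimate and may be generous; I would need denervated or cell-specific knockout hearts to pin it down.

So Thursday's priority is fixing slices before anything reaches the homogenizer. I will match location, depth and cutting plane, and combine PGP9.5 with troponin T and tyrosine hydroxylase staining. Myocyte brightness in both genotypes will guide my thresholds, and only fiber shapes outside muscle cells will count.

My figure will show fiber area over myocardial area, averaged per mouse and divided by the wild-type mean. Beside it I will put mask overlays, the tyrosine hydroxylase comparison and myocyte sizes, in case enlarged cells have lowered the density.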